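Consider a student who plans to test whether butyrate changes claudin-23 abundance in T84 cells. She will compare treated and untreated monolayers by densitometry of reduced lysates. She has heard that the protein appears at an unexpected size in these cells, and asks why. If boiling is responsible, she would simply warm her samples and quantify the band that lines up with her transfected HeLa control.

The observation is firmer than its explanation. In boiled, reduced T84 lysates, claudin-23 runs near 130 kDa and disappears with knockdown, whereas transfected HeLa cells give the predicted 32 kDa band. An SDS-stable oligomer, aggregation during lysis or boiling, and covalent modification are all possibilities. None has been established, so she cannot assume that warming will move the signal to 32 kDa. Measuring there could miss a real butyrate response altogether.

She should let knockdown choose both the band and the preparation. She needs two independent shRNAs in separate cultures and a non-silencing control, all harvested three to four days after confluence. Each lysate is split, with half boiled and half warmed to 37 °C. The halves are blotted together on an uncut membrane spanning about 15 to 250 kDa.

If the band lost with both shRNAs runs high only after boiling, she should suspect aggregation and stop boiling. Otherwise she can keep boiling. She should then compare butyrate and vehicle in cultures of equal age, imaging whole lanes and quantifying the knockdown-sensitive band.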